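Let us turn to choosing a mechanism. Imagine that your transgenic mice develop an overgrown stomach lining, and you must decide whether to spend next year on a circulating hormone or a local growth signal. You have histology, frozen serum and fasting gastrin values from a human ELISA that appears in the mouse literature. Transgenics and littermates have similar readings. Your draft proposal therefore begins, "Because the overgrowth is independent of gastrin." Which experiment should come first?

Start by testing that sentence, because the whole year rests on it. A human kit, even a published one, can read hypergastrinaemic mice as normal. Evidence for this is sparse, so examine your own kit. Do your spikes and dilutions, but remember that neither proves it recognises mouse gastrin. You also need sera from several mice already known to have high gastrin, beside matched normal animals. Do they separate by roughly the expected amount? If they don't, discard your null and repeat the measurement with a mouse-validated radioimmunoassay. Meanwhile, gastrin remains a candidate.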